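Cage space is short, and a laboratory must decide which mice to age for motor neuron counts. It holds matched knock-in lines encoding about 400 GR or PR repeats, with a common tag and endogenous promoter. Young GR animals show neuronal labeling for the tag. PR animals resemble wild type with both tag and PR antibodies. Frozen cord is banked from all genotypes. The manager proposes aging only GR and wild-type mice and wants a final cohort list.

The list depends on whether the PR mice make their protein, so work out what each possible state of the line would produce.

A silent allele would give no transcript, no protein in lysate, and blank sections. A transcribed allele that yields no protein would give RNA, negative lysate, and blank sections. An allele whose protein offers too little accessible epitope after fixation would give RNA, positive lysate, and blank sections again.

The slides fit all three states, and the third is a real possibility for long polyPR at endogenous levels. Using two antibodies does not separate them, since both need accessible epitope. GR labeling validates only the tag staining procedure. RNA distinguishes the first state, and denatured protein distinguishes the other two, which gives the procedure.

1. Amplify cDNA with one primer spanning an upstream exon junction and one in the common tag. This measures both knock-ins alike while excluding the repeat and the normal allele. With ΔCt = target Ct − housekeeping Ct, relative expression is 2^(−ΔΔCt), where ΔΔCt = sample ΔCt − mean GR ΔCt.

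2. Disrupt banked cord in RIPA with 2% SDS and sonicate it. Retain the supernatant after 20 minutes at 13,000g at room temperature.

3. Measure each repeat by sensitive sandwich immunoassay. Accept PR as present when its signal clearly exceeds that from both wild-type and GR cord. Uncalibrated antibody pairs cannot rank the two proteins by abundance.

4. If PR is present, age all three groups. Unstainable polyPR is compatible with later motor neuron loss, so dropping the line could discard a real phenotype. Count neurons using a motor neuron marker, and record PR localization as unknown.

5. If PR is undetected, verify assay sensitivity and repeat integrity before giving up any cages.

Evidence for this staining failure comes from very few lines, and its cause is unsettled. Let this colony's own lysates decide the list.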